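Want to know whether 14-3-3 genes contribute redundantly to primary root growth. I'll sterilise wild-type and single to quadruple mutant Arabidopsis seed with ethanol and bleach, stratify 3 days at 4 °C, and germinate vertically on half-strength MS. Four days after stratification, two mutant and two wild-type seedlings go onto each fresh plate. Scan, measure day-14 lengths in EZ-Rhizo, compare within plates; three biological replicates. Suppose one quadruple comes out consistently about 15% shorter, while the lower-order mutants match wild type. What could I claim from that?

It helps to turn your 15% into millimetres. As a rough estimate, wild-type roots extend 5–10 mm a day once established and reach 70–100 mm by day 14, so the quadruple would be about 10–15 mm behind.

Could late germination account for that? It would take a consistent lag of roughly one and a half to two days. Stratified, healthy seed usually germinates within a fairly narrow window, and a few hours' delay would cost only a few millimetres. A sufficient lag would leave the mutants conspicuously small at the day-four transfer, so with comparable seedlings at that point it is an unlikely explanation. Marking the root tips at transfer would let you express the result directly as subsequent elongation.

Space and nutrients are the things that might run out. Four seedlings make little demand on a plate of medium, and both genotypes share it. The longest roots could approach the bottom of a 12 cm plate, so place them near the top, but that limit would restrain wild type first and shrink the difference rather than create it.

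An unrelated mutation carried in with a T-DNA is also conceivable. However, your lower-order mutants derive from the same insertion lines, so a background mutation acting alone would probably have appeared in some of them too.

You could claim that these four 14-3-3 genes contribute redundantly to primary root growth under these conditions, since their combined loss shortens the day-14 root by about 15% while the lower-order combinations tested have no detectable effect. If those include all four constituent triples, you can add that any one of the genes supports approximately normal length. Otherwise, a subset could be responsible. Restoring one gene would strengthen the attribution, and cell measurements would be needed to say whether division or elongation is affected.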